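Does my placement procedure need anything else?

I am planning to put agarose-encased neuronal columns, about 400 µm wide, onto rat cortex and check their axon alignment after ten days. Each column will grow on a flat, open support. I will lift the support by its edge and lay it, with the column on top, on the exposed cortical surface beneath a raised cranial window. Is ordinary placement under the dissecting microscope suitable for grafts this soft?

Yes, ordinary placement suits this job.

The delivery problem associated with these grafts arises when they are loaded into an open needle and driven into rat brain. They occasionally come out with compressed cell aggregates and wavy axons, an observation supported by a little qualitative histology. For that operation, the default is to cover the tip with a sealed sheath, break it at depth, and withdraw over a stationary plunger.

Your columns stay on the support they grew on and are set down on an exposed surface. The suggested causes of that compression are tissue pushing into the bore, loading into the needle, and friction on the way out. All three require the graft to be inside a needle, and yours never is. It does not matter which explanation is right, and there is no tip for a sheath to cover.

Go ahead and lay each support on the cortex under the microscope, fit the window, and assess alignment on day ten as planned.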